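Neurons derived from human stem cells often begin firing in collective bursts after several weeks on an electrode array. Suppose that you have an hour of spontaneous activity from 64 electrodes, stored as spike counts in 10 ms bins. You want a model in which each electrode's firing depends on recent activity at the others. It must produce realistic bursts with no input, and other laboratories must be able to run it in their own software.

Use a coupled generalized linear model with negative-binomial counts, and treat that distribution as part of the dynamics.

For mean λ and shape r, the variance is λ + λ²/r. With r = 0.2, a quiet bin at λ = 0.02 is nearly Poisson. A burst bin at λ = 1 has six times the Poisson variance and is empty 70% of the time instead of 37%. When excitation holds the network near saturation, large counts add little drive, but runs of zeros can collapse the activity. The extra noise therefore seems mainly to end bursts.

Handing the weights to an ordinary Poisson simulator removes much of this stopping mechanism, so expect frequent, prolonged bursts. Refitting under Poisson should instead give very sparse bursts, apparently because the new couplings cannot sustain the active state.

Build the model in five steps.

1. Set λ = λmax/(1 + exp(−H))^γ, where H is bias plus filtered spikes minus adaptation. Fit λmax and γ. An exponential nonlinearity is unlikely to burst.
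2. Fix r near the mean count dividing quiet periods from bursts. Start at five times the median electrode's mean count.
3. Replace self-history filters with adaptation variables, c ← c(1 − dt/τ) + S·dt/τ, for count S and bin width dt. Fit about five timescales τ and gains, shared across electrodes, to supply post-burst refractoriness.
4. Run the fitted model on its own spikes, and compare burst durations, sizes, intervals and electrode order with the recording. Good one-step prediction does not show that it can burst.
5. Export the sampler too. Draw g from Gamma(shape r, scale 1/r) independently for each electrode and bin, then draw Poisson(gλ). This gives exactly the fitted distribution.

Support for this account is qualitative and limited to cortical culture. Check it in your cells by running both samplers with identical parameters and measuring burst duration and rate.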